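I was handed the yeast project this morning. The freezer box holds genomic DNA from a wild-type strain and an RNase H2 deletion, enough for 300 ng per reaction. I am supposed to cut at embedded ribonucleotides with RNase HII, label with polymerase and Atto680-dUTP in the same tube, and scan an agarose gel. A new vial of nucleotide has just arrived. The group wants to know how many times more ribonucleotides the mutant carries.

Atto680 suits this much DNA, but I know nothing about this vial. Some batches contain fluorescent contaminants that end up exactly where genomic DNA does, so even a crisp band could be partly unincorporated material. My faint wild type would be inflated proportionally most, pulling the raw ratio toward one.

The essential step is to spin each stopped reaction through a P30 gel-filtration column before it reaches the gel. DNA passes through while small molecules stay behind.

To judge the vial, I'll make two blanks with all the usual dye, one lacking DNA and one lacking polymerase, and run each both spun and unspun. Any appreciable band after spinning means another purification. I could drop the columns only if the unspun blanks were negligible beside my weakest sample.

For the numbers, I'll subtract the polymerase-free intensity, then divide by the in-gel calibration slope and by the band's DNA mass, measured after spinning. Subtracting a matched reaction without RNase HII will exclude existing nicks. With no standard of known nick density, I'll give only the mutant-to-wild-type ratio.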